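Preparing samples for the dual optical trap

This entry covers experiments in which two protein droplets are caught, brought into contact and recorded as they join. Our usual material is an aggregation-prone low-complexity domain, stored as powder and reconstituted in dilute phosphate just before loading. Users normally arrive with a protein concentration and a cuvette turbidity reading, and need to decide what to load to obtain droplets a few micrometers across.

Fusion traces arise only from droplets that can still merge. Concentrated sticky domains can stall as tiny, nonfusing particles that scatter weakly, so faint turbidity need not mean too little protein.

1. Double the concentration stepwise from the first appearance of droplets, because the fusion window can be narrow.
2. Match pH and age, because both affect merging.
3. Load whichever sample fuses most reliably, since the cloudiest may only stick.
4. Dilute stalled samples with identical buffer and wait several minutes, since droplets may enlarge.

Evidence is limited, so rescreen each preparation.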